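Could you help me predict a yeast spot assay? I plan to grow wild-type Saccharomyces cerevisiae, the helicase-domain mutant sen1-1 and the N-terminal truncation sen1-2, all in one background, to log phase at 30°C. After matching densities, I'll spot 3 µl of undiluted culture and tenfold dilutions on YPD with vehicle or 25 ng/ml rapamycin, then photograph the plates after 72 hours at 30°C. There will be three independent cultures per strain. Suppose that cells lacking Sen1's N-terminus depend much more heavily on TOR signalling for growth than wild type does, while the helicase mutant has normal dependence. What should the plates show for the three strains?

Rapamycin binds Fpr1, and the complex inhibits TORC1, slowing growth. At 25 ng/ml, roughly 27 nM, wild-type yeast is typically slowed considerably but still forms visible growth over three days. A strain that needs more TOR activity will fail at a dose that wild type can tolerate, and tenfold dilutions show this as growth ending earlier in the series.

Rapamycin also lowers protein synthesis, so one might wonder whether sensitivity simply reflects poor tolerance of reduced translation. However, that reduction is itself a consequence of inhibiting TORC1, and you have stipulated the strains' TOR dependence. It would bear on a later claim about mechanism, but it does not alter this prediction.

On vehicle, all three strains should grow across the dilution series, although either mutant may make somewhat smaller colonies. Judge each strain against its own vehicle spots.

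On rapamycin, wild type should show smaller colonies and thinner spots, with growth persisting into the dilutions. The sen1-1 strain should be inhibited to about the same relative degree. The sen1-2 strain should be clearly hypersensitive, with weak or absent growth in the diluted spots and perhaps only a faint patch where the undiluted culture was placed. The exact number of dilutions lost depends on the background, but all three cultures should give the same pattern, with wild type and sen1-1 responding alike and sen1-2 faring much worse.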